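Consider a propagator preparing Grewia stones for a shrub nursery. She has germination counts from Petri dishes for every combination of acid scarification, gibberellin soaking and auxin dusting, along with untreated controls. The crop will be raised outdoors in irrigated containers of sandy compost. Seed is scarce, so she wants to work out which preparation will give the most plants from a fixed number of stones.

Picking the highest dish count is customary, but it assumes that treatments keep their order in compost.

Of n stones given treatment t in setting s, the number succeeding is binomial with probability p. Success plausibly depends on hormone uptake and on escaping rot. A dish prolongs hormone contact, so scarification may seem redundant, while constant wetness may make powder moldy. Drainage could change both. These mechanisms are conjectural, but the model must allow for them:

logit(p) = baseline + T(t) + S(s) + I(t,s).

With dishes as the reference, two treatments differ by ΔT in dishes and by ΔT + ΔI in containers. Dish counts contain no information about ΔI, however many dishes are used, and ΔI can be large enough to reverse the sign. Gibberellin alone can thus lose to a combination it previously beat.

She must therefore measure in containers before discarding components. She should sow about 70 stones each for the control, the three single treatments, acid plus gibberellin, and the complete combination. After at least two months of normal irrigation, she fits the model and chooses by live seedlings per stone in containers.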